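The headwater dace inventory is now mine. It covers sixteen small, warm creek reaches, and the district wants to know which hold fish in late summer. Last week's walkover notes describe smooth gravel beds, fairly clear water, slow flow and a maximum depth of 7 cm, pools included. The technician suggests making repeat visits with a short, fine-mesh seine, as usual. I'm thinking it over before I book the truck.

Would a net cost me detections here? It can where dace have enough water over them for a snorkeler to watch. In that case, even a meter or so of visibility would send me for my mask. But with 7 cm in the deepest pools, I couldn't submerge a mask anywhere, so that advantage doesn't exist in these creeks.

The technician is right. We'll seine each reach at least twice, log clarity, depth, velocity and temperature, and use the repeat visits to allow for missed fish when estimating occupancy.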